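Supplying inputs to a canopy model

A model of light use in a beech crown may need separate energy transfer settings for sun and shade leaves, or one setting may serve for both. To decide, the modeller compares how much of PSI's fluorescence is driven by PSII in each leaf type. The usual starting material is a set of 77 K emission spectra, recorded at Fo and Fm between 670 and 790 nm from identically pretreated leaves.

Unequal PSII contamination can masquerade as unequal transfer, so remove it before comparing. Reading the longest wavelength will not do this, since PSII's tail persists after PSI emission subsides.

For each leaf type, plot R = 1 − Fo/Fm and select its minimum, expected near 750 nm. Over 730–780 nm, fit R = γR690 + (1 − γ)RI for a, b and RI, where γ = (a + bλ)/Fm(λ) is PSII's share. At the selected wavelength, compute the transferred fraction, S = (R/R690 − γ)/(1 − γ). Since γ is model-dependent, adopt separate settings only if the difference survives refitting with a slightly curved tail.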